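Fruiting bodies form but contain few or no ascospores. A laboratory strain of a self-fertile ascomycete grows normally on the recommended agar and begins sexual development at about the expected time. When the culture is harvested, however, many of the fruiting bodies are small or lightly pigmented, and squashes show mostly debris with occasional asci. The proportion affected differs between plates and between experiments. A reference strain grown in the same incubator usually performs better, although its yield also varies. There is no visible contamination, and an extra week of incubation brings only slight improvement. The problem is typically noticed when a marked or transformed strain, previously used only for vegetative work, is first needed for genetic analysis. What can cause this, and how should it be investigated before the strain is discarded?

The likeliest cause is an auxotrophic marker that is supplemented well enough for growth but not for sexual development, which is more demanding. In Aspergillus nidulans, for example, arginine, tryptophan and pyrimidine requirements can all impair fertility, and a transformed marker may complement only partly. Check the genotype and try the relevant supplements at two and five times the usual concentration.

Plate conditions come next, particularly as the reference also varies. Agar depth, sealing, light and inoculum density all affect maturation, so use measured pours and counted inocula. Less often, the strain has acquired a mutation during transformation or subculture, or the manipulated gene is itself needed for fertility.

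To separate these, compare the strain, its earliest frozen stock, its parent and an independent transformant on normal and extra supplements, both sealed and unsealed, in triplicate. For A. nidulans, add deep, unsealed plates (40 to 45 mL per 9 cm dish) and check the colony edge, since the occasional mutant forms full-sized fruiting bodies only there, apparently needing intermediate oxygen restriction. Count ascospores from ten fruiting bodies per plate and check germination. Rescue by supplements or aeration gives a working protocol. A fertile early stock indicates deterioration, while a defect shared only by the transformants implicates the construct or target gene, which complementation can resolve.

If nothing helps, cross it to a vigorous, differently marked partner before discarding it. Strains that self poorly often outcross, allowing the desired allele to be recovered in a healthier background.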